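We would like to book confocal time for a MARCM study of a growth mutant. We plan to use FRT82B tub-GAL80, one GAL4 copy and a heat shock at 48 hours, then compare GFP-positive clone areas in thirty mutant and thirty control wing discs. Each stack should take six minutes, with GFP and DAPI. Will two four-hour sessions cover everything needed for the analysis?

That depends on whether GFP alone can define your clones, since a marker may pick up extra cells in some settings. The glial antibody CC1, for example, can also stain neurons once the spinal cord is injured.

For MARCM to mislead in that way, an appreciable share of cells must stop expressing GAL80 while retaining it. Larval central brain neuroblasts often do, founding green heterozygous lineages that weaken apparent phenotypes. Brain projects therefore need a GAL4-independent genotype channel and background counts. You are imaging wing discs, where such background is rare, so ordinary GFP scoring is appropriate.

Sixty stacks take six hours, leaving an hour per session for setup and slide changes. Book both sessions, image fifteen discs of each genotype in each, and compare clone areas with the disc as your replicate.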